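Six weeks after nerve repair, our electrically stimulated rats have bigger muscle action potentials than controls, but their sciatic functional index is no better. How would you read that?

My best reading is that stimulation has improved muscle reinnervation, but that this hasn't translated into better control of the foot. That is common after sciatic transection, because many axons reach the wrong muscle. Misdirected axons still contribute to the action potential when you stimulate the whole nerve, but during walking they fire at the wrong time, so flexors and extensors contract together.

The index may also be missing a real benefit. It depends heavily on toe spread, and at six weeks the small foot muscles are barely reinnervated, even if gastrocnemius is recovering. Contractures, chewed toes and guarding of a painful paw distort it further. Look at your raw scores first: if both groups sit around -80 to -100, it is probably at its floor and tells you little. Check ankle and toe mobility, and flag unmeasurable prints while blinded. If the rats hold the paw up or lick it, compare von Frey and heat responses between groups, bearing in mind that a weak or numb foot withdraws less.

Less likely, the amplitude difference is technical, since it varies with electrode position, temperature and pickup from nearby muscles. Confirm that stimulation was supramaximal, as regenerating axons have high thresholds, and express amplitudes relative to the uninjured side.

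I'd continue to twelve weeks if you can, testing every fortnight and adding side-view video of ankle angle, which is more sensitive than footprints. At the endpoint, measure nerve-evoked tetanic force and muscle mass. If gait catches up, six weeks was too early. Greater force with persistently poor ankle movement points to misdirection, which you can test by recording tibialis anterior and gastrocnemius EMG during walking, or by putting different retrograde tracers on the tibial and peroneal branches. If force is no better, use motor neuron counts and endplate occupancy to check whether reinnervation really differs.

Stimulation mainly gives axons a head start, so controls may catch up electrically without that invalidating your result. For now, I'd report improved electrophysiological recovery with no detectable walking benefit at six weeks.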